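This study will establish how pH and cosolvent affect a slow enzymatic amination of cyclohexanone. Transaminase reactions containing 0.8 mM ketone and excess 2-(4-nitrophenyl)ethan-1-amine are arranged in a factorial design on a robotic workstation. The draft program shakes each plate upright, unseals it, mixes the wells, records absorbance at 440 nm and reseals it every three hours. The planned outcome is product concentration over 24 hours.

This donor yields an insoluble red product, so mixing gives opaque suspensions that are only semi-quantitative. We will therefore remove the unsealing, mixing and resealing steps. Plates will receive one clear adhesive film and be shaken inverted, with liquid against the adhesive, where the solid forms a transparent coating. Every reading will be taken upright through the original film, since replacing it would discard accumulated signal. Concentration will equal (blank-corrected absorbance − intercept) / slope, using fully reacted 0.1–1.0 mM pyruvate standards treated alike. We will first check the workstation's film for leakage and linearity.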